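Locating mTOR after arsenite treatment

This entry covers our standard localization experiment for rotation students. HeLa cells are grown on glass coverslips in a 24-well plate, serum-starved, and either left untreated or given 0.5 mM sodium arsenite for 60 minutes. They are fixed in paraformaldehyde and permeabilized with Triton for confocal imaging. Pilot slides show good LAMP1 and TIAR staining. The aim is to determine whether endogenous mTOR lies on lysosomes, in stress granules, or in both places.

An mTOR image forms wherever the chosen antibody can bind, and different antibodies reveal different populations. Co-staining a single one with both markers can therefore hide a whole compartment's mTOR.

1. Allocate two mTOR coverslips per condition, because the two antibodies you need are both rabbit.
2. Stain the first with Cell Signaling 7C10 and LAMP1 to see lysosomal mTOR.
3. Stain the second with Santa Cruz sc-1549-R and TIAR. This is the essential addition, since 7C10 can miss granules. If stock is unavailable, screen other epitopes on stressed cells.
4. Stain an extra pair for Raptor, because mTOR can remain on lysosomes after this mTORC1 subunit has moved to granules.
5. Report each antibody's intensity within its marker mask relative to neighbouring cytoplasm. Do not convert these values into shares of total mTOR, as the antibodies bind with different efficiencies.
6. Include mTOR knockdowns for both stains. Their selectivity rests on qualitative observations, and cross-reactivity remains possible. Knockdown tests only visible signal, so it cannot replace step 3.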